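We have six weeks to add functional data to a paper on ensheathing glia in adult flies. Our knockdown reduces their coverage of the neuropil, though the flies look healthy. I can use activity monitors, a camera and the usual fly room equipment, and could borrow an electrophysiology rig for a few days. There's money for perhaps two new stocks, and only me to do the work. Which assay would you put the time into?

I'd put the time into sleep in the activity monitors. Ensheathing glia have been linked to sleep regulation, healthy-looking flies can have clear phenotypes, and the recordings largely run themselves.

- Set up crosses now, including driver-only and RNAi-only controls. Order a second, non-overlapping RNAi line and, if you need to show an adult requirement, temperature-sensitive tub-GAL80, though combining stocks will be tight.
- In week three, load 32 age-matched males per genotype at 25°C on a 12:12 light cycle. Allow a day to settle, then record three baseline days. Measure total sleep, bout length and activity while awake, which separates sleepiness from poor movement.
- Finish each run with 12 hours of overnight mechanical deprivation, if you have a suitable shaker, and 24 hours of recovery, since a challenge can expose a hidden defect.
- Repeat in weeks four and five, adding the second RNAi, and keep week six for analysis. Stagger crosses weekly so flies are ready.

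Run climbing and vortex-induced bang sensitivity on siblings as a fallback, since each takes an afternoon. If your paper concerns engulfment, axon debris clearance after antennal removal would fit better, provided you can label the axons independently. I'd skip the rig, as a few days rarely yields a solid dataset.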